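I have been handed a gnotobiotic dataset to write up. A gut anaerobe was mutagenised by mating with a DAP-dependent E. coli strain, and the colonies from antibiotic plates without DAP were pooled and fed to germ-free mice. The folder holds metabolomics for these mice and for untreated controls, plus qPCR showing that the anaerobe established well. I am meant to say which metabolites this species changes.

The pool came from a mating, yet only one partner was ever measured. The donor usually resists the selection antibiotic, can survive DAP withdrawal and would meet little competition in these mice. Our qPCR cannot see it.

Before assigning any metabolite, I will plate the inoculum aerobically with and without DAP. Whatever grows, I will also run shotgun profiling on gut DNA, alongside germ-free samples, blanks and a donor spike, confirming positives by donor markers and culture. If the donor is there, I will report both loads and call this a mixed exposure.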